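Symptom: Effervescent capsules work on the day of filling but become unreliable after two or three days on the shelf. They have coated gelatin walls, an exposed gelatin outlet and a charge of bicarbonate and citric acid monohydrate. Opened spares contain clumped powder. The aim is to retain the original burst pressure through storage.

Drying the acid is the usual first move, but it can cost over half the burst pressure. The acid's water helps generate gas, and a slower rise appears to give the soaked outlet longer to weaken. Keep that water and control humidity instead. Blend, fill, seal and foil-pouch at 15–19% relative humidity, then store at room temperature without desiccant. Expect comparable pressure with later firing. If drying is unavoidable, also shield the body and outlet with enteric polymer during pressurization. Supporting data are sparse, so check stored capsules against fresh ones.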